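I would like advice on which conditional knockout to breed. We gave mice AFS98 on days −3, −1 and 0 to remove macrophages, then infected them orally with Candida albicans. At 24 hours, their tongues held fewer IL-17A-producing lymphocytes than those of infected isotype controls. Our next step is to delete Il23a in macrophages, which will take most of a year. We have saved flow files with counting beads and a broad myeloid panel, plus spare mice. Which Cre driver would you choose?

First establish which cells you removed. Unlike in many organs, this short blockade in infected tongue depletes Langerin⁺ dendritic cells and leaves Langerin⁻ macrophage-like cells near control numbers. Split live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, separate Ly6C⁺CCR2⁺ recruits, and compare absolute counts between your groups, staining afresh if necessary. CD64 cannot decide lineage, because these dendritic cells express it strongly. If only Langerin⁺ cells fall, choose a driver verified to target them in tongue. The evidence is thin, and blockade might also impair surviving cells, so they remain only your leading candidate.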